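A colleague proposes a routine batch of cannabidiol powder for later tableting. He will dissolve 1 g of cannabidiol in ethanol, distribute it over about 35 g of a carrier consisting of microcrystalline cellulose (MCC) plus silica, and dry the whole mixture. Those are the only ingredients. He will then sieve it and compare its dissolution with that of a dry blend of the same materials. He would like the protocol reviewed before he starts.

The plan is sound. Drying a drug solution with MCC is a concern in ezetimibe granules that contain surfactant and croscarmellose. There, it gives half the early release obtained by loading the croscarmellose first and mixing in MCC once dry.

This batch contains cannabidiol on a large excess of MCC and silica, with neither surfactant nor croscarmellose. In that system, drying onto the carrier makes release roughly twice as fast as from a dry blend, and an advantage survives tableting. There is also no superdisintegrant to load separately. He can follow his usual sequence.

1. Dissolve the cannabidiol completely in the ethanol so that it can be spread evenly.
2. Add the solution gradually to the MCC and silica, mixing until the powder is uniformly damp.
3. Dry the whole mixture and confirm that the ethanol has been removed.
4. Sieve the product and assay its drug content, so that dissolution samples can be weighed out at equal doses.
5. Make the dry blend from the same lots in the same proportions.
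6. Test both powders in triplicate under identical conditions, in a medium suitable for cannabidiol, and include samples at 10 and 45 minutes.
7. Repeat the dissolution measurement on the tablets when they are made, since they are the final product.

The dry blend already in his protocol is worth keeping. Outcomes of drying with MCC are not uniform across laboratories and formulations, and that control will show the size of the benefit with his own materials. A solubility value or diffraction pattern would not tell him how fast the drug comes out.

The protocol is approved, and he should dry the cannabidiol directly onto the MCC and silica as proposed.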